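Read a caliper hastily and you may enrol a mouse with almost no tumor. A small cheek tumor sits inside muscle, and the jaws close on both. Repeating the measurement only measures the muscle again, so you need imaging to separate them.

Now take a gel that separates free DNA from protein-bound DNA. Add a ligand, see more free DNA, and you might announce weaker binding. Yet a ligand can also free DNA by stopping it from precipitating with the protein. In both cases, a number bears the name of one contributor while including another.

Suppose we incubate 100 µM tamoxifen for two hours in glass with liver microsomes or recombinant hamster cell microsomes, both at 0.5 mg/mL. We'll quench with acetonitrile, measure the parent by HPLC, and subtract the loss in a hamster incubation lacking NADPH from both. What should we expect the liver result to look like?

Missing drug is our caliper reading, metabolism is the tumor, and non-metabolic loss is the muscle. We do subtract a background, but it comes from a different material. Analogy can't tell us whether that matters, so here is a particular fact, resting on limited evidence. Without NADPH, roughly half the tamoxifen can go missing from liver microsomes, and much less from hamster microsomes. Nobody knows why. Expect liver to look impressively active, even if it metabolizes next to nothing.

Matching the glass and protein doesn't prevent this, and the borrowed control can create the entire apparent turnover. Don't quote it even provisionally. Run each preparation with and without NADPH, and express the difference in remaining parent as a percentage of starting parent. If that falls within replicate scatter, call depletion unresolved and measure the metabolites.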